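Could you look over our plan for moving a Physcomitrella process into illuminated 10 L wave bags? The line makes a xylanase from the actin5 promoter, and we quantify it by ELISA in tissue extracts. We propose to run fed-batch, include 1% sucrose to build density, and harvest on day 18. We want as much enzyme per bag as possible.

Take out the sucrose before changing anything else. There is an actin5 Physcomitrella line in which lit flask cultures on 1% sucrose lose all measurable tissue product by two to three weeks, even when the first week looks fine. That has not been established for bags or for your enzyme, but day 18 falls squarely in that window.

Next, try the auxin NAA at 10 µM on day 3. For that line in 5 L batch and fed-batch reactors, this roughly doubles total product. Peak biomass drops by over a third and browning may come sooner, so judge each bag by its enzyme content. Be punctual, since most of the fed-batch benefit is lost by waiting until day 5.

Bring your sampling forward too. Product in those reactors crests at about days 7 to 9 and then falls, though your bags may keep different time.

Start two lit bags from one inoculum in sugar-free Knop ME, dose one on day 3, sample daily from day 5, and set the harvest at the peak of total xylanase.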